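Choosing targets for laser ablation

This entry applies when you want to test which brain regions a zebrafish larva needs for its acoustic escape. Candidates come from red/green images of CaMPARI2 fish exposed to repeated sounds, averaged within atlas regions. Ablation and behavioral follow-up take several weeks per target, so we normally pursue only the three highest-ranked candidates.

CaMPARI2 records an escape best when illumination starts about 500-750 ms after the sound, so your shortlist depends on timing.

1. Deliver each 250-ms violet pulse at 750 ms. Flashing at 250 ms, just after the movement, weakens and scatters labeling, which can bury good targets.
2. Confirm this locally, because findings vary among labs. Test 250, 500, 750 and 1,000 ms on about ten fish each, seeking strong, uniform labeling in known auditory regions.
3. Rank candidates at that delay against controls lit just before the sound, so that background conversion does not choose your targets.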